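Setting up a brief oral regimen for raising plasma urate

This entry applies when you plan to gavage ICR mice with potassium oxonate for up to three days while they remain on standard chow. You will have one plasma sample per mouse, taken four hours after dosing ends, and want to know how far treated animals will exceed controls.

Oxonate is the only active ingredient here, and under these conditions even 1.5 g/kg twice daily fails to lift urate detectably. Some uricase probably stays active, or the sample may miss an early peak. One fix is 1.5 g/kg inosine alongside each such dose, giving around 120 µM, which is low-normal for a person. Outcomes vary by lab, and week-long oral oxonate does elevate serum urate in Kunming mice, with renal injury. Run your schedule against saline first, and add inosine unless oxonate alone meets your target.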